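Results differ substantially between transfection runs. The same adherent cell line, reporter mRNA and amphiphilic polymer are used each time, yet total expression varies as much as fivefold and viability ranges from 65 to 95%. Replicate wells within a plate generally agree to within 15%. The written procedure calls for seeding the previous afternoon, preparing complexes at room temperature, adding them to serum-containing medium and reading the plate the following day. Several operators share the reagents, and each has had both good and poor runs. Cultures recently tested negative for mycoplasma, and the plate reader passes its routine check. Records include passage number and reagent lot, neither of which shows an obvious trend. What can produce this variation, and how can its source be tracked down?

The likeliest source is cell condition at dosing, followed by complex preparation.

1. Density and growth state affect both expression and toxicity. Seed counted cells from subconfluent flasks and dose at 70 to 80% confluence.
2. Complexes change with mixing and waiting. Fix the addition order, concentrations, buffer pH and incubation time. Low polymer:RNA ratios can aggregate and may settle onto cells, raising both expression and toxicity. If the brightest runs survive worst, check size by DLS and, if large, try more polymer.
3. Shared stocks can drift, as polymer settles and RNA degrades. Redissolve the polymer fully and use single-use aliquots.

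To separate these, seed one plate at half, normal and double density. Compare complexes aged 10 and 40 minutes, made from current and fresh stocks, and see which factor reproduces the spread. If none does, include a commercial reagent in every run: parallel swings implicate cells, RNA or assay, while steady results implicate the polymer. Photograph wells before dosing and fix the readout time.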